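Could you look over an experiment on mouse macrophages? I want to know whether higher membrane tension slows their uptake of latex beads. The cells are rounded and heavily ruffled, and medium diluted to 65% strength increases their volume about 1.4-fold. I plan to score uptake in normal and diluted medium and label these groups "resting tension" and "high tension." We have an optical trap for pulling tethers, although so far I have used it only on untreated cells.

The usual approach treats swelling as proof of higher tension, but ruffles can unfold at almost constant tension. Your two groups may have the same tether force.

Estimate the area required with A/A₀ = (V/V₀)^(2/3). Your swelling needs about 25% more apparent area, which is probably well within a ruffled macrophage's reserve. Expect an after-to-before force ratio near 1.0.

Pull tethers from the same cells before and after dilution, at the times you score uptake, and include an isotonic sham exchange. Square the force ratio to get the apparent tension ratio, assuming constant bending rigidity. Collect enough pairs for the confidence interval to exclude the smallest rise that matters, and confirm that you can detect a known perturbation, such as Arp2/3 inhibition.

If force stays flat, try stronger dilutions while checking that cells remain intact. Use the label "high tension" only where you measure a rise, even if uptake slows. My expectation comes from neutrophil-like cells, and results differ between labs, so verify it in your macrophages.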